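Dear Amara,

Can a measurement be accurate and still give false comfort? Live/dead dyes correctly report intact cells in lung slices refrigerated for weeks. They give no warning that slices kept with iron chelators will regain much less metabolic activity when warmed, perhaps for want of iron.

Or take neurons, where three proteins must join to release transmitter. An optical probe for the association of two keeps signalling at terminals after the third is severed, probably because the pair can still bind. Release has nevertheless stopped. Each reading is true of something necessary, and silent about whether the rest follows.

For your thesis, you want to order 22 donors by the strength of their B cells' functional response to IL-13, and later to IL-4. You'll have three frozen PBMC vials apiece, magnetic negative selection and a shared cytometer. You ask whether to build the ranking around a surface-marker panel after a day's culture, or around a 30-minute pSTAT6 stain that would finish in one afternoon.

The afternoon assay also measures something necessary with much still to follow. Your intact membrane, or your associated pair, is phosphorylated STAT6, and your recovery or release is the expression of its targets. Its errors will tend to promote poor responders.

With IL-13 we know why. A truncated IL-13Rα1, more plentiful in some donors than others, lets phosphorylation proceed while holding back what comes afterwards. The neuroscientist can estimate the misleading signal by comparing terminals with nearby axon, but you have no such internal reference, so you must measure the later event.

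Take the day's culture, with and without cytokine at 20 ng/mL, and put viability, CD19 and CD23 in the panel. Order donors by how far treatment raises the CD23-positive percentage above their own untreated culture, sparing an aliquot for pSTAT6 as a secondary measure. IL-4 can bypass IL-13Rα1 through another receptor, so its mismatch may be smaller. Plot both readouts to find out, and lower the dose if nearly every cell turns CD23-positive.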